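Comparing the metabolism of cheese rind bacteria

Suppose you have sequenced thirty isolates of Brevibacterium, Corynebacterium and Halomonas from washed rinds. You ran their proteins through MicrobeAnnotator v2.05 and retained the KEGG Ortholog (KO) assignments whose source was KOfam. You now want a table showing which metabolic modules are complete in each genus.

First remove every KO that lacks a numeric bit score threshold in your KOfam release. MicrobeAnnotator admits any hit to those profiles, regardless of score or e-value, so tabulating its calls directly inflates completeness. Restore a hit only if it scores at least as well as the profile's weakest training sequence. Without rescoring, report dependent modules as unassessed.

Next, recover divergent homologs from unfiltered searches. Give an unannotated protein a KO only when all its hits with e-values at most 1e-5 and scores at least half their thresholds name that KO. Then build the table.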